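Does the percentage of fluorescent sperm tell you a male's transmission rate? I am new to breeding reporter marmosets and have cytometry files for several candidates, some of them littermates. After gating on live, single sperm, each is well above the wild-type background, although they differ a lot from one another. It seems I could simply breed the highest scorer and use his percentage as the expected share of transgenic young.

No, and it does not even prove that he is a carrier. Fetal marmosets swap blood stem cells, and a non-carrier with a transgenic littermate can have a sizeable share of sperm score positive while his sperm DNA tests negative. This rests on very little evidence, so check each animal directly.

Run transgene PCR on two materials. One is sperm DNA, alongside known positives and negatives. The other is cultured skin fibroblasts that have been frozen, thawed and regrown for five days or more, with a host gene as the amplification control. That treatment depletes the sibling's cells, which make blood and fresh skin unreliable. To verify it, confirm that treated cultures from females with male littermates lack SRY.

Breed from a male positive in both materials, and repeat ambiguous tests on purified sperm. If he inherited n unlinked, hemizygous insertions, expect a fraction 1 − 0.5^n of his young to be carriers. Mosaic founders need test matings. The cytometer percentage mostly describes where one shifted peak sits relative to your gate.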